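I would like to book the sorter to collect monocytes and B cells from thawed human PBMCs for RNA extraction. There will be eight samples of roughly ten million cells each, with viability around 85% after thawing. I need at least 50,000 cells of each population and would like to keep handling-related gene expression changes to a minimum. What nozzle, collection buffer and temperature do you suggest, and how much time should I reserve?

Use the 100 µm nozzle at about 20 psi, keep the sample and collection tubes at 4 °C, and book three hours. B cells will be limiting, at roughly 5 to 10% of PBMCs, but 50,000 should take only 5 to 10 minutes at 3,000 to 5,000 events per second. The rest covers setup, rinses and a clog.

Sort both populations simultaneously in purity mode, each into 750 µL of TRIzol LS, which stops transcription on lysis. Fifty thousand cells bring roughly 150 to 200 µL of sheath, so top up to 1 mL total with RNase-free water, vortex and freeze on dry ice. Add glycogen at extraction if you precipitate the RNA.

If your facility doesn't allow phenol, or you want more cells, collect into cold PBS with 2% FBS in precoated polypropylene tubes, then spin promptly and lyse in RLT Plus. Aim for 100,000 that way to cover losses, and add half an hour.

Thaw with DNase in two batches of four, balancing experimental groups between them, and skip any resting step, since monocytes change expression quickly in culture. Stain on ice with Fc block, a viability dye, CD3, CD14 and CD19, then filter at 5 to 10 million cells per mL. Check purity on a small aliquot sorted into buffer, as you can't reanalyze lysed cells.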